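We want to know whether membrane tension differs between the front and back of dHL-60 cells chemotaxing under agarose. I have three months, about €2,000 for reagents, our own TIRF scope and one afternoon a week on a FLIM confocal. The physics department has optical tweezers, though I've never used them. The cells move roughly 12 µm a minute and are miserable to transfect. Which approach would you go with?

I'd use Flipper-TR on the FLIM confocal. It needs no transfection, works under agarose and reads both ends at once. Tweezers measure force more directly, but agarose blocks bead access, and learning could consume your three months. TIRF alone won't report tension.

Stain with 1 µM for 15 minutes and include dye in the gel, minimising serum and BSA, which extract it. Optimise migration towards fMLP at 37 °C on your own scope to save FLIM time. Your budget should cover dye, dishes and drugs.

Your cells move 1 µm every five seconds, so record frames of about a second, segment front and rear in each, and pool at least 10,000 photons per region. Give both regions a similar share of edge, since near the glass the outer 1 to 2 µm can read high regardless of protrusion. Aim for 15 to 20 cells from each of three differentiations, analysing paired differences. Allow three afternoons for setup, six for data and controls, and the rest for failures.

The main catch is that Flipper also reports lipid composition, and the uropod differs in both lipids and folding. Exclude internal vesicles, confirm a response to hypotonic shock, and check whether the difference changes within seconds when a front stalls, which would favour mechanics.

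If you need independent evidence, ask the physicists to pull tethers from unconfined cells as a collaboration, remembering that tether force includes attachment to the cortex.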